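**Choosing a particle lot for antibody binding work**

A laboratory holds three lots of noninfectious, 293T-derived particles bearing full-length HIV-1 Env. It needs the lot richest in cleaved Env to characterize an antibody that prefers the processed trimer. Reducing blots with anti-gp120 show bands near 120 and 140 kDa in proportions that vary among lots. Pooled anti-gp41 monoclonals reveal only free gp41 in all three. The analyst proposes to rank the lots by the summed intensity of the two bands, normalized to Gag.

Leave the 140 kDa band out of the cleaved total while you establish its identity. It is probably gp160, which an anti-gp41 pool can overlook despite binding free gp41 well. If that band holds half the signal, summing doubles the apparent amount of cleaved Env and may select the worst lot.

The key test is a parallel blot with a membrane-proximal external region antibody whose epitope the strain carries, such as 2F5 at 2 µg/ml. Run Env-free particles and a comparable amount of known gp160 alongside. Specific reactivity in the upper band alone, however weak, favors precursor. Absence of signal is uninterpretable unless the gp160 control appears. For corroboration, complete PNGase F digestion should leave anti-gp120 products near 60 and 90 kDa, and the lectin GNA should prefer the upper band.

If precursor is supported, rank lots by lower band per unit Gag, and report lower/(lower + upper) from unsaturated, background-subtracted anti-gp120 signals. Shedding, transfer and antibody binding make close rankings unreliable. The antibody discrepancy is not established across strains, so verify each new Env.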